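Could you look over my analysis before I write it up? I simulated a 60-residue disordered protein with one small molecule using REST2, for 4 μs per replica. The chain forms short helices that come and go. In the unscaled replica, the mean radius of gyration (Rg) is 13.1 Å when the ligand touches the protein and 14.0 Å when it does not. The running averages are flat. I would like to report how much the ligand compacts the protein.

First simulate the protein alone (apo), with the same force field, box and temperature ladder and a comparable length. Your unbound frames can be about 1 Å more expanded than apo despite flat averages, which could explain your entire gap. The ligand may capture compact conformations and leave extended ones behind. That explanation is tentative, and the mismatch may differ between systems, so measure yours.

Count frames as bound when any protein and ligand heavy atoms lie within 6 Å. Report ΔRg = Rg(bound) − Rg(apo), combining blocking errors in quadrature. Also report unbound minus apo. If that rivals your 0.9 Å gap, the gap is not evidence of compaction.

Next examine helicity, because compact helical states can gain population while mean size stays unchanged. Calculate Sα = Σ(1 − x⁸)/(1 − x¹²), where x is each six-residue window's RMSD from an ideal helix divided by 0.8 Å. Compare the fractions of bound and apo frames with both high Sα and low Rg, varying the cutoffs.

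Until the apo run finishes, leave the ligand's effect undetermined.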